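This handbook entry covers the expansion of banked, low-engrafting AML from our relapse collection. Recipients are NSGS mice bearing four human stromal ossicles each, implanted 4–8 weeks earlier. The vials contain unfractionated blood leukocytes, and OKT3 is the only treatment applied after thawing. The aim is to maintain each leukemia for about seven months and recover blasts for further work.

1. Incubate each million cells with 1 µg OKT3 for 15–30 minutes, without washing, to restrain T cells.
2. Deliver 0.4–1.0 million cells intravenously, because ossicles are colonized comparably this way without irradiation.
3. Avoid injecting ossicles or bone unless T cells have been physically removed. Although local delivery bypasses homing, T cells can escape OKT3 there, and graft-versus-host disease may end the experiment before leukemia emerges.
4. Weigh mice regularly and measure blood CD3 monthly, because this guidance has limited support and experience elsewhere is mixed.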